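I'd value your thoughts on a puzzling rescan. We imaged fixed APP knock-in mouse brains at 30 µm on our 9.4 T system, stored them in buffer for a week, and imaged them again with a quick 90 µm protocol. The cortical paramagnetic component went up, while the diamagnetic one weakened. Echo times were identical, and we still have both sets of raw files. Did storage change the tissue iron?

Test the change in voxel size before blaming storage. Coarsening alone can make DECOMPOSE-QSM report more paramagnetic susceptibility (PCS) and less diamagnetic magnitude (|DCS|) in amyloid-bearing cortex. It does not simply cancel some of each, so unchanged tissue can seem to gain iron.

First, denoise the original complex data and retain the central third of k-space in all three directions. This gives you a 90 µm scan from before storage, with the same field of view.

Next, put that scan and the rescan through unwrapping, background removal, per-echo inversion and decomposition. Use the same echoes and physical kernel dimensions as for the fine scan. Do not just bin your existing maps, because that bypasses the reconstruction you need to test.

Finally, measure PCS, |DCS| and |DCS|/(|DCS|+PCS) in one registered cortical region, free of vessels and artifacts, across all three versions. If the cropped original resembles the rescan, resolution is enough to explain your observation. Any remaining gap warrants a look at storage and session conditions. This bias is only sparsely documented, so let your own brains establish its size.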